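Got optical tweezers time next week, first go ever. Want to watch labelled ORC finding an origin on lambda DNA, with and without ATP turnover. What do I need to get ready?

Get the DNA and labelled protein validated first, as those are the likeliest things to cost you the session. Assuming yeast ORC, you need lambda carrying an inserted origin such as ARS1, since ordinary lambda has no genuine one. Borrow a construct if possible, ideally with the origin off centre, and biotinylate both ends. Plain biotinylated lambda makes a good practice substrate and negative control.

Label ORC with a bright dye matching the lasers, such as JF646 through a HaloTag, remove free dye, and confirm origin binding by gel shift. Bring streptavidin beads of the size the facility recommends and filtered buffer, for example 25 mM HEPES pH 7.5, 100 mM potassium glutamate, 10 mM magnesium acetate, 1 mM DTT and 0.1 mg/ml BSA. Add Trolox and a fresh oxygen scavenger.

Compare 2 mM ATP with ATPγS, which supports binding but hydrolyses slowly. Omitting nucleotide tests something different, because yeast ORC needs bound ATP to recognise origins. Use wild-type ORC for both conditions. The hydrolysis mutant Orc4-R267A can also weaken origin binding, depending on conditions, so it would first need a gel shift beside wild type in your imaging buffer.

Passivate the flow cell with BSA and Pluronic, confirm single tethers by their force-extension curves, and hold them at about 2 to 5 pN. Start with 1 to 5 nM ORC and record kymographs at low laser power. If background is high, load briefly in the protein channel and image in buffer. Reserve the first session for practising tethering.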